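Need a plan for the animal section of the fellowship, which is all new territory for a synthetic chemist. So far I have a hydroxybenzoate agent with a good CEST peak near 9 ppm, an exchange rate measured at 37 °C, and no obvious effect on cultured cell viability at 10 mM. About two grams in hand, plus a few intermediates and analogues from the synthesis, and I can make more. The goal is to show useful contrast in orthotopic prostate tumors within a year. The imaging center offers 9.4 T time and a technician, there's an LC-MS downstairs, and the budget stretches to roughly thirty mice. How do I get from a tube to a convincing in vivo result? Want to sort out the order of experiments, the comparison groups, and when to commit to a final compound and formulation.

First find out whether a tolerated dose puts enough agent in the tumor. CEST usually needs low millimolar tissue concentrations, and salicylate-like compounds can be toxic at the necessary doses despite good cell viability. Submit the animal protocol now, and recruit a collaborator who already does prostate implantations.

Spend the first three months on the bench. Compare your lead and two analogues in mouse plasma at 9.4 T and 37 °C, since albumin binding can alter the signal. Establish detection limits at pH 6.5 to 7.4, starting around 6 µT for 3 seconds, and set up the LC-MS assay. Try the sodium salt at 100 to 150 mM, near neutral, roughly isotonic and sterile filtered. Two grams should be ample at 5 to 10 mg per mouse.

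Make one of those analogues your lead's O-acetyl ester, even though it will be silent in buffer. A rapidly hydrolyzed precursor can give more contrast than the agent itself, as aspirin can relative to salicylate in mouse kidney, possibly through weaker albumin binding. That may not hold for your compound or for tumors, so check by LC-MS that plasma or liver homogenate cleaves it within minutes, and if so take it into mice as a freshly dissolved lysine salt.

In months four and five, use six healthy males for stepwise intravenous dose escalation of each form with your veterinarian, starting around 0.25 mmol/kg. Collect small blood samples and image the kidneys, where contrast should be easiest to see. Then use six tumor-bearing mice for a pilot, giving lead and ester at equal molar doses a couple of days apart in alternating order. Scan 5 to 7 mm tumors before injection and for an hour afterward, and collect tissue at early and late times after the final dose for LC-MS. Keep the bladder out of your analysis regions, because excreted agent can masquerade as prostate enhancement.

Commit to the compound, formulation and timing around month seven, after that comparison, and only if tumor concentrations exceed your detection limit and enhancement is about three times the baseline variation. Adequate concentration without contrast calls for work on the acquisition. Poor delivery calls for an analogue or an infusion, with intratumoral injection as a fallback that proves detectability only.

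Finish by randomizing twelve tumor-bearing mice equally between agent and osmolality-matched vehicle (with lysine if you use that salt), leaving six for failed implants or a backup compound. That will only detect a large effect, so check it against the pilot variability. Make change from baseline at one preset time your endpoint, analyze it blind, and support it with muscle measurements, tumor LC-MS and histology.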